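How many things does one mutation break? The Rev protein of a horse virus carries RNA out of the nucleus. A substitution used to stop Rev molecules from associating also disrupts their localization to the nucleus. Export then fails even for RNAs that need little association, making association look more essential than it is. Any disabling change can inflate an effect by causing a second, uncounted failure.

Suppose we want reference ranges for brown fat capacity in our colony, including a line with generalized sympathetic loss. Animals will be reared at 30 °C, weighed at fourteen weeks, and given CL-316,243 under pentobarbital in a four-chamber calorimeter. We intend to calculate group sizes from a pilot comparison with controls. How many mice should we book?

That calculation trusts a difference produced by a lesion with several consequences, any of which can enlarge it. Like mutant Rev, these mice have a second handicap: their hearts and lungs lack sympathetic drive, and probably cannot raise oxygen delivery under anesthesia. The pilot can therefore show a large deficit with normal brown fat, leaving us with a false reference range and too few mice to detect any real difference.

Rev can be given a new localization signal. Here we instead avoid the anesthesia that exposes the handicap, and size the study from an awake pilot.

1. Acclimate each conscious mouse alone at 33 °C for 90 minutes.
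2. Inject saline to measure handling effects, allowing every group the same settling time.
3. Give CL-316,243 at 1 mg/kg subcutaneously and record for three hours.
4. Calculate numbers for each sex from the awake variability and the smallest difference that matters.
5. Check any deficit by respirometry on freshly digested brown fat.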